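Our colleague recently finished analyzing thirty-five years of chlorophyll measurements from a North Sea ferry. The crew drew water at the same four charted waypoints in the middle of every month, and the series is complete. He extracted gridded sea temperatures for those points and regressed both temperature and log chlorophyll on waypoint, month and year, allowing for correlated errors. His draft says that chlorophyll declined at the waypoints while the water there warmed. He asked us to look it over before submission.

Ferry records accumulate as a by-product of commercial sailings, so the operator's choices usually determine where water is collected. When collection points wander over decades, the move into warmer or colder water can rival the entire climate trend, even with latitude and month in the model. A reviewer would then ask for identical temperature regressions on the visited cells and on the full regional grid.

This crew, though, returned to the same four waypoints every month, without gaps. Early and late years represent identical places and seasons, so a change in sampling position cannot have produced either slope. Any waypoint that is persistently cold or rich in chlorophyll is handled by its own term in the model. The draft also makes its claim about the waypoints themselves, using temperatures extracted for them, so a comparison with the wider North Sea would not alter the conclusion.

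His routine analysis is appropriate. He should give both year coefficients with their confidence intervals and submit the statement as written.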